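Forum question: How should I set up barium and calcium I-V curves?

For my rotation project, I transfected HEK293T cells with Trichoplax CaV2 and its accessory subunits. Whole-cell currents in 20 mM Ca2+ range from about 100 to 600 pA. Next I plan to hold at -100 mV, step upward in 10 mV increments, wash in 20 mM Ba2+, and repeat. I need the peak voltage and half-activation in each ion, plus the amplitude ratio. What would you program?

Best answer: The essential addition is a 50 ms prepulse to -200 mV right before each test step.

Without it, this channel's Ba2+ current shrinks from pulse to pulse. In an ascending series, that loss looks like voltage dependence, so the peak and midpoint will probably come out too negative. Your ratio will also depend on how many pulses the cell has received. Resting for a full minute at -100 mV does not cure this, but the prepulse does.

Build each sweep as follows, and use it in both ions.

1. Collect a short baseline at -100 mV.
2. Hyperpolarize to -200 mV for 50 ms.
3. Go straight to the test voltage, covering -50 to +80 mV over the series. Try 200 ms, and make sure the current has time to peak.
4. Return to -100 mV for 30 s. Normal recovery from prolonged inactivation has a component near 40 s, so shorten the wait only if repeated responses hold steady.

Choose your cells with around 100 pA in Ca2+, because the current and its voltage error will grow in Ba2+. Keep an eye on leak, as -200 mV is hard on seals.

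To validate the protocol, deliver repeated steps to +10 mV in each ion, with and without the prepulse, and graph peak amplitude against pulse number. The prepulse should level the Ba2+ responses and leave the Ca2+ responses alone. A decline that appears in both ions, or persists with the prepulse, probably has a different source.

As a rough guide, expect a peak near 0 mV and half-activation near -10 mV in Ba2+, versus +20 and +5 mV in Ca2+. The Ba2+/Ca2+ amplitude ratio should be around 1.5.

Why the prepulse works is unknown, and these settings have not been shown to be the best possible ones.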